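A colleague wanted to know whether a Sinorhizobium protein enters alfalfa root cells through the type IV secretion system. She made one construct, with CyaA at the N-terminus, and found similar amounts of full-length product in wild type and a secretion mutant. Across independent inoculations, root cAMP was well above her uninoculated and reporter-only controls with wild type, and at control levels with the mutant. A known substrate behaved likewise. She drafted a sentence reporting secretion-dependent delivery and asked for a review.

Reporter placement becomes a concern when a candidate is dismissed because one fusion gave no signal. Some type IV substrates are delivered efficiently only with CyaA at the C-terminus, and neither good expression nor a relative's behaviour rules that out. Here, the fusion raised cAMP reproducibly in a secretion-dependent way. The tag has evidently allowed delivery, so her single construct is sufficient and the review can proceed as usual.

First, check the background. She used uninoculated roots and bacteria carrying the reporter alone, which account for the plant's baseline and any signal unrelated to the candidate. She needs no cutoff from another laboratory.

Second, check that the assay can reveal secretion dependence. Her known substrate gave a signal from wild type and lost it in the mutant, so it can.

Third, compare the candidate with background. Its readings were clearly higher across independent inoculations, so the finding does not rest on one unusual extract.

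Fourth, compare the strains. The signal fell to control levels when the secretion system was disabled, as expected for a substrate.

Fifth, inspect expression. Both strains contained similar amounts of intact fusion, so failure to make the protein does not explain the mutant's low reading.

Finally, match the wording to the measurement. She should report that the protein, carrying N-terminal CyaA, was delivered into root cells in a manner dependent on the type IV system. She should state the sampling time and show the individual replicates with their controls. The experiment does not map the secretion signal or measure how much native protein is transferred, and her sentence claims neither.

Her conclusion is approved. Building the reverse fusion is unnecessary, because even a negative result from it would leave this controlled positive standing.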